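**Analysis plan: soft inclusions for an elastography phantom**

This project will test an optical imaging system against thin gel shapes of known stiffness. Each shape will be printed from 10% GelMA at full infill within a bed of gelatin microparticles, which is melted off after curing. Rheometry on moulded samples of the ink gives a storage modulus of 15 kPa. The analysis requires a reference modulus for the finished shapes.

Discounting the moulded value for dilution and porosity would give about 5 kPa, which is probably several times too high. Even fully filled prints can be over an order of magnitude softer than castings, apparently because embedded gelatin particles melt away and leave voids.

We will instead divide by 15–20, provisionally expecting roughly 1 kPa or less. Because that factor is not widely validated, the final reference will come from rheometry on three independent batches of released prints, tested alongside moulded controls at identical settings.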